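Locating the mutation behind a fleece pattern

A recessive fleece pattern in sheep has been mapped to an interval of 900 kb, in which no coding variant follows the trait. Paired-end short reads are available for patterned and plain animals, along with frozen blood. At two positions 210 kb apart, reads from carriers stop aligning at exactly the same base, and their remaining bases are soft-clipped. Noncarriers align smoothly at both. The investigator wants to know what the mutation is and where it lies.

It is tempting to join the two positions into a 210 kb rearrangement. However, if carriers have DNA that the reference lacks, its reads may be placed on a short matching repeat at an intact site. They are clipped where the match ends, always at the same base and only in carriers. Sharpness and perfect association therefore cannot establish location. Of the steps below, the third and fifth matter most.

1. List every cluster in the whole interval, with mate and supplementary alignment positions, as a candidate site.
2. Search the aligned and clipped portions against the genome. Be suspicious of short aligned portions, a repeat shared between sites, or tails with no match.
3. Amplify each site separately by long-range PCR in carriers and noncarriers, and sequence the products with long reads. Place primers in cleanly aligned flanks and allow for products far longer than predicted. Prefer homozygotes, since a shorter allele can outcompete a longer one. A site that matches the reference in patterned sheep is probably intact.
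4. Build a consensus of the new allele, correct it with short reads, and splice it into the reference where its flanks belong. Adjust the junctions until carrier reads cross unclipped.
5. Remap all animals and revisit every site. A complete explanation removes even the distant cluster, and noncarriers now show a deletion. Remaining clusters suggest an assembly error or another variant.
6. Genotype from depth and junction reads, watching for alleles of intermediate length. Fit genotype as a covariate to see whether it absorbs the association. Causality still requires functional tests.
7. Examine goats and other relatives before naming the event, because an apparent insertion may be ancestral sequence deleted in the reference.

Many clusters are true breakpoints, and the evidence is too thin to say how often this artefact occurs. Until a site is verified, report only that trait-associated clipped reads map there.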